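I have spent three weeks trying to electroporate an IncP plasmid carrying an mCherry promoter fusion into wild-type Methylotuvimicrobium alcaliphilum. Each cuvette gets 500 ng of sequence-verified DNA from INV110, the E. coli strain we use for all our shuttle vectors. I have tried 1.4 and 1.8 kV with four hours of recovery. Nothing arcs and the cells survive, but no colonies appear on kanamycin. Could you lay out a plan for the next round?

Your most important change is to replace the INV110 preparation. That host lacks Dam and Dcm methylation. Unmethylated DNA helps in many bacteria, but it can abolish transformation in this one. Methylation may shield sites that the recipient cuts, although this is unproven. More voltage tests with your present DNA will probably just produce more empty plates.

1. Move the plasmid into TOP10 or DH10B, both Dam⁺ Dcm⁺, and purify it again. Avoid JM110, and also BL21, which has Dam but naturally lacks Dcm.
2. Trace the host of every other preparation you intend to use. Remake any from an unsuitable or unknown source.
3. Pulse your construct, a known replicating vector from the same host and a no-DNA sample in parallel. If only the known vector gives colonies, examine your construct or its preparation. Growth without DNA points to failed selection or contamination.
4. With the DNA source fixed, compare wash buffers, voltages and recovery times. Begin with overnight recovery without antibiotic, and test shorter and longer periods against it.
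5. Repeat the comparisons about three times. Calculate efficiency as colonies / (micrograms of DNA × fraction plated), and confirm transformants by PCR.
6. If establishment remains poor, consider a recipient cured of its native plasmid, which appears to compete with IncP vectors. Curing can improve conjugation yields by roughly two orders of magnitude, so mating into the wild type may meet the same obstacle. A benefit for electroporation is only inferred.

The host advice rests on narrow evidence and partly on genotypes, and it is unknown whether Dcm alone suffices. You can check it by pulsing 500 ng each of the old and new preparations into one batch of cells. Measure your own efficiency, because conditions suited to a laboratory-adapted strain may perform differently in the wild type.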